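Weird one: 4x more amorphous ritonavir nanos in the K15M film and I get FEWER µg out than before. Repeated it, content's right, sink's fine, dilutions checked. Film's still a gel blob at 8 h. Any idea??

My best bet is that ritonavir is precipitating inside the gel. K15M swells and erodes slowly, and nanoparticles barely diffuse through it. At high loading they can dissolve faster than drug escapes, so supersaturation builds until a less soluble solid forms, however good the bulk sink is. That can cut the µg released, despite HPMC's reputation as a crystallisation inhibitor.

Change the matrix first so it disintegrates sooner: try hydroxypropyl starch, or replace much of the K15M with K100LV or E5. Test at full loading against your original film. Plasticiser swaps and small polymer additions are unlikely to rescue it.

The cause needs confirming, so also consider:

1. The hydrophobic particles may be fusing into a drug-rich network that slows wetting and erosion. Try mannitol at around 20% of solids.
2. Ritonavir may be crystallising during drying or storage. Dry faster, store desiccated and try HPMCAS as a stabiliser.
3. If you scaled up polymer too, the film is thicker and takes longer to erode. Cast thinner over a larger area.

To separate these, compare dry thicknesses, then check fresh film and an 8 h blob under crossed polarisers. Birefringent needles only in the blob suggest precipitation in the gel, though tiny crystals need XRPD and amorphous precipitate won't show. Break up a second blob in its medium: a quick burst implicates a simple gel barrier, while persistent clumps suggest fusion or precipitate. Filter those samples so particles don't count as dissolved, and extract the residue to close the mass balance.

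If reformulating fails, use a larger area of the original loading.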